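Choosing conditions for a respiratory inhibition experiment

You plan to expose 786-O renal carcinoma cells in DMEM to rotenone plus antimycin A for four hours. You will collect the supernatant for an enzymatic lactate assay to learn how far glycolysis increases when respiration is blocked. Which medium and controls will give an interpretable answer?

Most people would add the inhibitors to fresh, ordinary DMEM, and here that is correct.

The medium becomes a concern when this treatment serves as a MitoSOX positive control. Over 4–6 hours, some renal carcinoma lines show a strong fluorescence response to the inhibitors only if glucose is left out. Experience differs among laboratories, so that assay calls for checking treated and vehicle cells with and without glucose.

You are measuring lactate, with no MitoSOX involved. Glucose fuels the very process you want to observe, and removing it would cut off the response.

Give vehicle and inhibitor wells equal volumes of fresh medium. Include cell-free wells, because serum contributes lactate. Collect all supernatants at four hours, dilute them into the range of the standard curve, subtract the cell-free value and normalize to cell number. If treated and vehicle readings look alike, check for assay saturation and cell loss. Run the experiment in your normal glucose-containing DMEM.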